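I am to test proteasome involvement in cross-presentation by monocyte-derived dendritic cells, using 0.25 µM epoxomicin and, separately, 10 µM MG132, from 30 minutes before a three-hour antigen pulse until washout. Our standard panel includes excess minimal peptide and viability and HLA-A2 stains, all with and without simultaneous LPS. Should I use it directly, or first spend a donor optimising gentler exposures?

MG132's off-target effects are the familiar objection, but the more selective epoxomicin covers that.

The excess peptide makes me pause, since an easily satisfied readout can conceal partial damage. With chloroquine, surface HLA-A2 can fall while this control stays normal, probably through T cell saturation, and lost display gets mistaken for lost processing.

That mistake requires an unnoticed fall in HLA-A2. My two inhibitors leave it unchanged in these cells at these exposures, and our ordinary panel measures it anyway. Gentler treatment would merely risk incomplete inhibition.

I will use the standard panel directly. Sensitivity to both drugs will support cytosolic processing, judged separately for each LPS condition, because TLR4 stimulation can make the same antigen proteasome-dependent.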